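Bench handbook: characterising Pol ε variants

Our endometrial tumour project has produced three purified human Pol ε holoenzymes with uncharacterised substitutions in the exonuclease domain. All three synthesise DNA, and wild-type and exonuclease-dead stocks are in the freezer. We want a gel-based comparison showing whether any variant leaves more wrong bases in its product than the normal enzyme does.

1. Prepare templates with a single A, G or T in the copied stretch, and leave out its complementary dNTP. Never rely on C alone. With dGTP absent and the rest at 200 µM, wild type passes C, mostly inserting A, roughly as often as exonuclease-dead enzyme. Defective variants can therefore look normal, although a strong mutator like P286R may stand out.
2. Pilot both controls on each template, because few contexts have been examined and other labs' findings vary.
3. Equalise activity using all four dNTPs, so that synthesis is comparable.
4. Use 200 µM of each remaining dNTP. At 5–35 µM, the controls can become indistinguishable.
5. Add primer-template in several-hundredfold excess to limit rebinding.
6. Incubate at 37 °C and quench aliquots at 1, 2, 3 and 4 minutes. Compute 100 × full-length / (full-length + stalled). Ignore unextended primer, which never reached the site.
7. Average only if the percentage holds steady while products build and ample primer remains. An upward drift suggests rebinding, so cut enzyme or time.
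8. If wild-type bypass is high, test mismatched-primer excision without dNTPs and try independent nucleotide and template batches before discarding enzyme. It may be healthy.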